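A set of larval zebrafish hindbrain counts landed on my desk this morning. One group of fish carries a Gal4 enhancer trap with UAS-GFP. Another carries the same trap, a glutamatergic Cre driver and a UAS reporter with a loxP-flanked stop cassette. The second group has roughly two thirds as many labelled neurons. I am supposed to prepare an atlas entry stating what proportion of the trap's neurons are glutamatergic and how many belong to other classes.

I could write "two thirds" only if the Cre-dependent reporter labelled cells drawn entirely from the UAS-GFP population. Sharing a Gal4 driver does not guarantee that. These are separate reporter insertions in separate fish, and the conditional one might reveal neurons that the direct one never shows. I would then overstate the glutamatergic share and understate the rest.

Comparable fly intersections can apparently label many cells beyond their parent pattern. That evidence is narrow and gives me no error estimate for fish, so I need my own checks.

1. I will count the parent and the available major transmitter intersections at the same age, with the same imaging and anatomical boundaries. In the hindbrain I need glycinergic cells as well as glutamatergic, GABAergic and cholinergic ones.
2. I will total the intersections. An excess over the parent beyond counting error would mean that classes overlap, that outside cells are labelled, or both. A neat match could still conceal extra cells balanced by incomplete recombination.
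3. I will use transmitter markers to test each intersection's purity and its overlap with the others. If exclusive classes still add up to too many, outside labelling becomes likely. Scaling by purity cannot tell me whether a cell belongs to the parent.
4. I will compare cell locations, axon paths and brightness, and examine fish without Cre or without Gal4 for leak.
5. Most importantly, I will run in situ hybridisation for vesicular glutamate transporter transcripts in the UAS-GFP fish themselves. Each larva's fraction will be its probe-positive GFP cells divided by all its GFP cells. Its probe-negative GFP cells will give the remainder directly.

If the atlas entry is due before that last measurement, it will contain separate counts, each with genotype, spread and number of larvae, and no proportion or remainder. I will name the populations by their transgenes and note that phenotypes obtained with the intersection could involve neurons outside the pictured pattern.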